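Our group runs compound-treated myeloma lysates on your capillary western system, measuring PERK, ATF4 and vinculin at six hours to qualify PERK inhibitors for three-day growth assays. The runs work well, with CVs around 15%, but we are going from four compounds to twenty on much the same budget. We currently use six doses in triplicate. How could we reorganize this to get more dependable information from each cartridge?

I'd screen at two doses and replace the triplicates with independent experiments, since a 15% CV is adequate for spotting strong inhibition.

1. Fill each 25-capillary cartridge with the ladder, ten compounds at two doses (say 30 and 300 nM), and four controls: unstressed, two stressed vehicles and a reference inhibitor.

2. Repeat with fresh cells on another day, shuffling positions. That covers twenty compounds twice in four cartridges.

3. Rank by ATF4/vinculin relative to each cartridge's stressed vehicles, using the PERK shift as confirmation. Set the cutoff beforehand, perhaps 70% suppression in both runs, and retest borderline compounds.

4. Reserve six-dose curves for the best three or four, one capillary per dose. For these, also compare PERK and phospho/total IRE1α with vehicle at 72 hours. GSK2606414 can lower IRE1α phosphorylation late in some settings. Whether your compounds do is uncertain, but myeloma growth often depends on IRE1α.

Treat and freeze the full dose series upfront at both times, so follow-up needs no new cultures.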